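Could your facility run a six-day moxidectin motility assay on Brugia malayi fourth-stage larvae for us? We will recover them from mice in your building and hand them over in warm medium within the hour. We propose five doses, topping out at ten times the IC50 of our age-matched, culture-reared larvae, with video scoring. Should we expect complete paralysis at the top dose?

Damage in transit is the usual concern, but a warm handover within the hour makes that unlikely.

We are more interested in your use of laboratory-grown organisms to set doses for naturally grown ones. Artificial conditions can remove protection or alter development, so that a challenge looks more potent than it will prove. In Staphylococcus aureus, the wall-polymer export inhibitor targocil stops growth in broth, yet much larger doses can fail to prevent polymer accumulation in serum, for reasons still unknown.

Your cultured larvae may be giving a similarly optimistic figure. We suspect that the mouse-reared ones will keep moving even at your top dose, leaving you with no IC50 and a false impression of resistance.

We can't promise that for Brugia, but it happens in heartworm. There, culture yields motile but stunted larvae with a moxidectin IC50 near 0.3 µM, while host-reared larvae need roughly 50–65 µM. Please let us extend your series to 300–1,000 times the cultured IC50, as solubility permits, with one dose near that value and most larvae at the high end. We will check for precipitation in complete medium and match the solvent control. Send cultured larvae too, since paired curves should show whether your species shifts, and by how much.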